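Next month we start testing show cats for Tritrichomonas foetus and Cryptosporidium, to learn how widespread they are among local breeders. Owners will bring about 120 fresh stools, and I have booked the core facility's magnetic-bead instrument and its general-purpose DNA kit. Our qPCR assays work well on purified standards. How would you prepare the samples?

Plan to wash them before lysis, since direct extraction can leave nearly every sample inhibited and hide infections. In a fume hood, mix 100 mg of stool with 1 mL of 2:1 chloroform:methanol in a resistant tube. Centrifuge, discard both liquid phases, dry all solids at 40°C, and extract those. DNA mostly stays put, and you may gain three to four cycles. The wash has not been compared with bead beating or inhibitor-removal buffers, so pilot it against unwashed aliquots, checking that spiked control DNA amplifies earlier and known positives amplify no later.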